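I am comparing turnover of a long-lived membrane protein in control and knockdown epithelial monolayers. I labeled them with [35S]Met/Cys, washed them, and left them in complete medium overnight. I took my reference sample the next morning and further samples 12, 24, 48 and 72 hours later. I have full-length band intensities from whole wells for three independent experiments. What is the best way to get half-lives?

Normalize each series to its morning reference and fit F(t) = exp(−kt), counting time from that sample. Report ln(2)/k for each condition, with confidence intervals across experiments. Cycloheximide is useful when cells keep incorporating label during roughly the first half hour of a chase and the reference falls within that period, making loss look too slow. Your reference came after a whole night in unlabeled medium, so any such brief carryover had long finished. You have no reason to repeat the work with translation blocked.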